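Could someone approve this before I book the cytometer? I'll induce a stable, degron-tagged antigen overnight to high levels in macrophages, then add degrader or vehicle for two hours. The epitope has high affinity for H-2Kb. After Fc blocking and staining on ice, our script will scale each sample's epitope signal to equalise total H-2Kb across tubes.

**Best answer:** Equalising a quantity declares that all its variation is technical. Whenever that assumption about a scaling factor is wrong, the correction introduces its own error. RNA sequencing has a version of this: one factor per sample assumes that all genes rise in step with total reads, and those that don't are left with misleading trends.

Your scaling factor may contain real biology. Any increase in H-2Kb will be divided out of your epitope signal, making the degrader look less effective by that same factor.

Your overnight stockpile, once broken down, can raise the H-2Kb total itself. The likely explanation is that peptide availability restricts class I export, though the evidence is slim and your cells may differ.

So switch off the scaling before you run. Subtract the signal of stained antigen-free cells, and show H-2Kb as an outcome. Add an allotype-specific H-2Db antibody, plus parental cells with and without degrader. An H-2Kb increase with flat H-2Db and unresponsive parental cells would support a specific effect.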